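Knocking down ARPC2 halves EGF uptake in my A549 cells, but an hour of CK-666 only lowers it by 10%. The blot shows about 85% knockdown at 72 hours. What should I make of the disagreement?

My best bet is that the knockdown reflects three days without Arp2/3, unless you added the drug in complete medium, in which case suspect incomplete inhibition first. Three days is long enough to alter receptor recycling and surface EGFR, and half as many receptors could halve uptake with endocytosis working normally.

Check this by binding labelled EGF on ice in control and knockdown cells. Then measure uptake at 2, 5 and 10 minutes with an acid wash, normalised to surface binding. If the difference disappears, receptor availability explains it. Use about 1 to 2 ng/ml if detection allows, since high doses recruit additional uptake routes.

As for inhibition, plenty of branched actin can survive CK-666 in even 2% serum. Try fresh drug at 100 and 200 µM for four hours in 0.1% FBS, after a night in 0.1% if tolerated, and keep it present throughout the pulse. Give DMSO or CK-689 controls the same media, since starvation itself alters clathrin coats. Loss of lamellipodia and edge cortactin shows that the drug is active, but also check for cortactin loss at clathrin spots, where branched actin may persist.

The third possibility is an off-target effect, which your blot cannot exclude. Repeat with an independent siRNA or one against ARP3, and ideally rescue with resistant ARPC2.

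If the drug works yet barely affects uptake, and the normalised defect is rescued, try 24 to 48 hours of CK-666 while watching viability. A defect that emerges slowly would support an indirect consequence of prolonged Arp2/3 loss.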